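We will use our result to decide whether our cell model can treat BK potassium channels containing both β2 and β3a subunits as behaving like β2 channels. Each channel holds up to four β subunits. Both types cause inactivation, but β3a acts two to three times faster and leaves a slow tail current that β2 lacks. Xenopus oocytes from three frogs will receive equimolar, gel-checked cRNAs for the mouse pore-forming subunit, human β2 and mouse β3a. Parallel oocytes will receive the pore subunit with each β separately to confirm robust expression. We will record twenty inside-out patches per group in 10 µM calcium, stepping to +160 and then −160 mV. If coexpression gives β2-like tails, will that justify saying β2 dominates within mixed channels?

A missing slow tail could simply mean bad β3a cRNA or unsuitable recording conditions, but your β3a-only oocytes would expose either. Stepping to +160 mV in 10 µM calcium should drive inactivation, and −160 mV should reveal the tail. Twenty patches per group across three frogs should also be ample for such a distinct difference.

Consider next what a mixed channel would do without any dominance. Each β subunit supplies an inactivating segment, these compete for one pore, and whichever gets there determines the tail. With two of each and β3a acting two to three times faster, β3a arrives first about 67 to 75% of the time. Even one β3a against three β2 subunits wins 40 to 50% of the time. Longer pulses could shift occupancy towards the more stable blocker, but simple competition gives you good reason to expect a visible slow tail.

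Purely β2-like tails would therefore mean either that β2 overrides its faster neighbour or that few recorded channels contain β3a. Equimolar cRNA cannot separate these, because it does not ensure equal translation, assembly or delivery to the surface. Nor can the parallel oocytes, since β3a might fill the available sites when alone yet lose them when β2 competes. Channels carrying only β2 would then give exactly your result, and your model would inherit a rule about mixed channels that you had scarcely recorded.

So no, β2-like tails alone would not justify the claim. I am confident of that ambiguity, though I cannot say how likely β3a is to be crowded out. Add a series with progressively less β2 relative to β3a, measuring inactivation speed alongside the tails, and test for both subunits in the same surface channels by surface labelling and sequential immunoprecipitation of functional tagged versions. Treat mixed channels as β2-like in your model only if tails and inactivation both remain β2-like where those channels make up a substantial share of the population.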